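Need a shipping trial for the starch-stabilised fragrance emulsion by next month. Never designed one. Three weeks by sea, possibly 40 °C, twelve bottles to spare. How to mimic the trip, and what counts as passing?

I'd hold bottles at 40 °C for four weeks, add temperature cycling and vibration for some, and compare them with room temperature controls. Three weeks will do if time is tight, but leaves no margin for port delays.

1. Use one batch in the real packaging, with normal fill and closure. Weigh and photograph all twelve bottles.

2. Open two now for baseline droplet size, viscosity, pH and odour. Laser diffraction plus microscopy is best for spotting large droplets.

3. Keep two at 20 to 25 °C as controls.

4. Put five at 40 °C. Open one after week one and another after week two for early warning. Leave three to the end, with one on its side to test the seal.

5. Cycle the last three between 40 °C by day and room temperature overnight, or 5 °C for a cold route. Finish with a packed courier round trip, or a packaging lab's vibration test if the customer needs formal evidence.

6. Let everything reach room temperature, inspect before mixing, then invert ten times and repeat the baseline tests.

Agree the pass criteria with the recipient beforehand. Without an existing specification, I'd require no free oil, any cream layer to redisperse, and median and D90 diameters within about 20% of baseline. Viscosity should stay within 20%, pH within 0.5 units and weight loss below 0.5%, with no leaks or distorted bottles. Several people should find the odour acceptable in a blind comparison with the controls. All six bottles that complete the stress tests should pass. Include a microbial count, since starch supports growth, and allow a week for it.

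If you see free oil, try more starch relative to fragrance. Steady droplet growth without free oil suggests ripening, which blending triglyceride into the fragrance usually slows. With no time to reformulate, book a temperature-controlled container.

Containers in the sun can exceed 50 °C, so request stowage below deck and put a temperature logger in the real shipment.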